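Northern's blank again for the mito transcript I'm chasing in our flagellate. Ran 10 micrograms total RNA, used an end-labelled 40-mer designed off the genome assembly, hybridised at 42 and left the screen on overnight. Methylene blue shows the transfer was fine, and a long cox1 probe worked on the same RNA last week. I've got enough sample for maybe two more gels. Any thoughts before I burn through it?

I'd change the probe before running another gel. My best bet is that the genomic 40-mer doesn't match the mature RNA, especially in a kinetoplastid or diplonemid, where editing or trans-splicing can disrupt the target. Compare it with RNA-seq reads or cDNA, and confirm that you ordered the antisense strand.

Sensitivity comes a close second. An end-labelled oligo carries one label, so a long probe detecting abundant cox1 mainly tells you the RNA is sound. Failed labelling is also worth excluding: check incorporation and probe a dot blot dilution series of the complementary oligo. Hybridising at 42 is fine in aqueous buffer, but may be too stringent for an AT-rich oligo in 50% formamide.

Spend about 200 ng of DNase-treated RNA on RT-PCR, with cox1 and no-RT controls, and sequence the product. If genomic primers fail, try 3′ RACE. Then make a body-labelled antisense riboprobe from the cDNA, ideally 300 to 500 bases, which tackles both mismatch and sensitivity.

Reprobe your existing membrane first, since that costs no sample. Hybridise at 60 to 65 °C in 50% formamide and expose for three to five days. If it stays blank despite a positive RT-PCR, use the remaining RNA for RT-qPCR to measure abundance, or circular RT-PCR to map the ends.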